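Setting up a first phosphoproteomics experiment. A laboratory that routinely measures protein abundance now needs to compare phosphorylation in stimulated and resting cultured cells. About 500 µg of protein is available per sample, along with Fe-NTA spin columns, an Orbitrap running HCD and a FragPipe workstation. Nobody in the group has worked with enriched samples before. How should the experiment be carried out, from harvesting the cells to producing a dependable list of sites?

I would run a label-free comparison with four biological replicates per condition, after rehearsing on spare lysate.

- Harvest quickly, because phosphorylation changes within seconds. Rinse with ice-cold TBS, lyse in hot 4% sodium deoxycholate in Tris pH 8.5, heat at 95 °C for five minutes and sonicate.
- Reduce, alkylate and digest 500 µg overnight with Lys-C and trypsin (1:50). Acidify, spin out the deoxycholate and desalt, reserving 5% for protein abundance.
- Enrich following the Fe-NTA kit instructions. Dry the basic eluate immediately, desalt and dissolve in 0.1% formic acid.
- Inject a third to a half in randomised order. Start with a 90 to 120 minute DDA gradient, NCE 28 to 30, 30,000 MS2 resolution and 50 to 100 ms maximum injection time.
- Use FragPipe's LFQ-phospho workflow with up to three STY phosphates, two missed cleavages and 1% FDR. Keep sites with PTMProphet localisation probabilities of at least 0.75.
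- Log-transform, normalise and test in limma with multiple-testing correction, checking hits against protein abundance. Inspect sites seen in only one condition separately.

Expect roughly 10,000 phosphopeptides, depending on the instrument, and over 80% enrichment specificity. If specificity is lower, check the loading pH and washes. TMT suits later studies with many conditions.

Before committing the real samples, confirm the stimulation by blotting for a known responsive site.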